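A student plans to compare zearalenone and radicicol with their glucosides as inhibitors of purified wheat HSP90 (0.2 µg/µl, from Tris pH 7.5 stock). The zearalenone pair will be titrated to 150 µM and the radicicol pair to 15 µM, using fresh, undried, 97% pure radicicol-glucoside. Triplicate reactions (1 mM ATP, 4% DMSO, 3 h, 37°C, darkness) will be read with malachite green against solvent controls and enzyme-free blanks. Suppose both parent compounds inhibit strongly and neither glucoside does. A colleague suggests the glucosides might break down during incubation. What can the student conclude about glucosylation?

I'll start with what the glucosides would break down into. The obvious route is hydrolysis to glucose and the parent compound. Since both parents inhibit strongly, that would make a glucoside look active, the opposite of the supposed result. It is also unlikely, because aryl glucosides are generally stable for three hours near neutral pH without a glucosidase. The lack of inhibition itself shows that little parent was released.

Could they instead decay into something inactive? Zearalenone is robust, but radicicol has an epoxide and a conjugated dienone that can react with nucleophiles, so its glucoside deserves more thought. To hide real potency across the titration, though, most of it would have to disappear early in the incubation, since slow loss would still leave phosphate accumulation reduced. The parent carries the same reactive groups and works under identical conditions, and the glucoside is fresh, undried and kept dark. I see little reason to expect such rapid, selective destruction.

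I also wonder about the 3% impurity. If it were all radicicol, the top dose would contain 0.45 µM, against roughly 2.5 µM HSP90 monomer. That could inhibit by a little under a fifth at most, and again it would add apparent activity, so it cannot explain a negative result.

I think the student can therefore conclude that glucosylation at the positions tested greatly reduces or abolishes inhibition of wheat HSP90 ATPase in vitro, with no detectable effect up to 150 µM for zearalenone-glucoside and 15 µM for radicicol-glucoside. That fits a bulky sugar obstructing binding in the ATP pocket. It supports glucosylation as a detoxification route, although it leaves open weak inhibition at higher concentrations and cleavage back to the parent in living tissue.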